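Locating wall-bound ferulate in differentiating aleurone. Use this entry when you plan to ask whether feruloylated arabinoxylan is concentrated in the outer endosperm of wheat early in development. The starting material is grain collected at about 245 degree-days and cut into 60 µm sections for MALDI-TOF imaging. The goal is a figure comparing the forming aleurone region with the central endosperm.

Most people would spray xylanase and plot m/z 745 and 877, the masses assigned to feruloylated oligomers. In young wheat, that image may show acetylation, because intense acetylated ions at 743 and 875 put their M+2 isotopes there. Adding acetylxylan esterase makes the weak peaks distinguishable in averaged spectra, in one cultivar at least.

1. Prepare desalted GH11 endoxylanase at 4.6 U/mL, with and without Orpinomyces CE6 acetylxylan esterase. You need both because the esterase erases acetylation information.
2. Spray adjacent sections at 0.3 µL/mm². Incubate for 3 h at 40 °C in saturated humidity to prevent drying.
3. Increase the esterase until the 42 Da ladders disappear, since their isotopes cause the interference.
4. Accept 745 and 877 only if they remain above noise. If they disappear too, test the esterase on mature grain, because it might strip ferulate.
5. Inspect single pixels before mapping, since the peaks average below about 1% of the nonferuloylated signal.

Build the figure from the combined digest, using outer and central regional averages if single pixels are too weak.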